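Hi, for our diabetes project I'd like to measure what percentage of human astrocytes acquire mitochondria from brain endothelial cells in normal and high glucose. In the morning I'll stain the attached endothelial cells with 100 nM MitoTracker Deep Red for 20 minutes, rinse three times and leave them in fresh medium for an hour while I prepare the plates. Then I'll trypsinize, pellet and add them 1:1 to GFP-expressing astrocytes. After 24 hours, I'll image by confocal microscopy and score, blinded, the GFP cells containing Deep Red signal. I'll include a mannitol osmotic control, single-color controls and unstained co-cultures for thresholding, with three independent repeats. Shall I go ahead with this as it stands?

Your percentage depends on Deep Red signal in an astrocyte meaning that an endothelial mitochondrion has arrived there. Bleed-through and autofluorescence are covered by your single-color and unstained controls, and confocal sectioning should distinguish internal signal from an overlying endothelial process. Mannitol and blinding deal with osmolarity and scoring bias.

The harder question is whether the dye can travel without the organelle. MitoTracker Deep Red is membrane-permeant and accumulates according to membrane potential. Some reacts with protein thiols, but retention is incomplete. Your rinses, hour in fresh medium and pelleting will remove most extracellular dye, yet the cells still carry a reservoir that can leak for 24 hours beside an equal number of astrocytes. The astrocytes' own mitochondria will concentrate that dye, producing internal structures that look just like transferred ones. None of your controls would reveal this, because none exposes astrocytes to donor dye while preventing organelle transfer.

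Nor can you count on the artifact cancelling between conditions, since high glucose can alter membrane potential and hence both release and uptake. A conditioned-medium control could expose leakage, but a negative result would not exclude dye passing at cell contacts.

As it stands, you run a serious risk of measuring dye transfer and substantially overestimating mitochondrial acquisition, so I would change the label before starting. Express a mitochondrially targeted fluorescent protein, such as mito-mCherry, in the endothelial cells, and score astrocytes with red structures enclosed within the GFP volume in z-stacks. The rest of your design can stay.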